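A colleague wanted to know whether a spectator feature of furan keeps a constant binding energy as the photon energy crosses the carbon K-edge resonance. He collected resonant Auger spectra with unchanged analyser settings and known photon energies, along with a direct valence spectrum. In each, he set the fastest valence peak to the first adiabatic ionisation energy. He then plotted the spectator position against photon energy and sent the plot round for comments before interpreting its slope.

The slope cannot be interpreted yet, because the alignment could have created it. On resonance, nuclear motion changes which vibrational levels are populated, and excitation of equivalent carbons may activate additional modes. The fastest visible peak need no longer be the origin. Misassigning it lowers binding energies by roughly a vibrational spacing, one to a few tenths of an eV, and the error can vary across the resonance. Better resolution, edge alignment or a fit with the direct spacings will not reliably recover the origin.

The essential revision is to anchor the spectra on the band that best keeps its shape.

1. Calibrate the direct spectrum on its adiabatic origin, which is appropriate there.
2. For every photon energy, plot each isolated participator (one-hole) band over the corresponding direct band. Match the resolution and adjust only height and offset.
3. Select the least distorted band that has a recognisable peak and remains measurable. Bands from orbitals with little density on the excited carbon may be too weak.
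4. Take BE_ref from the same peak in the direct spectrum. Do not give a maximum an adiabatic value unless the two coincide.
5. Measure its resonant position, KE_ref, and add Δ = (hν − BE_ref) − KE_ref to all kinetic energies in that spectrum.
6. Recalculate the spectator binding energies as hν minus the corrected kinetic energies, and redraw the plot.

He should also show Δ against photon energy. Any resemblance to the absorption curve suggests that the anchor itself moves. The first band should have no intensity below its adiabatic binding energy beyond hot bands and broadening, and the error bars should cover residual envelope changes and the precision of BE_ref.

Support for this procedure is qualitative and limited to one molecule, so his own overlays must decide the band. If they show a clearly identifiable origin throughout, his original reference stands. If nothing is stable, he should use a calibrant gas or off-resonance spectra at identical analyser settings.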